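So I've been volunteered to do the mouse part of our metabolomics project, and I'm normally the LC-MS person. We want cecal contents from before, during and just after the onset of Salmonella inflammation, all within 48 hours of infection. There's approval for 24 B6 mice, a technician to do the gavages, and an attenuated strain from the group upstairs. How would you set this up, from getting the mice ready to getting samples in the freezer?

I'd use antibiotic pretreatment, with five infected mice each at 4, 12 and 24 hours, plus three mocks given the same antibiotic at each time. Inflammation usually starts around 8 to 12 hours with wild type, and matched mocks matter because the antibiotic itself reshapes the metabolome.

1. Ask upstairs for the genotype, resistances and any timing data. Early inflammation needs SPI-1, so invA or invG mutants won't do, and aroA mutants can be slower. For an ssaV (SPI-2) mutant, use ampicillin, since the microbiota left by streptomycin can delay inflammation beyond your window despite heavy colonization. The strain must resist the drug you use, so ask for an existing ampicillin-resistant version, or use wild-type SL1344 with streptomycin if approved.

2. Acclimatize same-sex mice, 8 to 12 weeks old, for at least a week on one chow batch. Spread time points across cages and house mocks separately. Onset varies between colonies, so run one mouse per infected group ahead to check the timing.

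3. Fast for four hours, gavage 20 mg ampicillin sodium salt in 50 µL sterile water (or 20 mg streptomycin) and return food.

4. Infect 24 hours later, after the same fast, with about 5 × 10^7 CFU in 100 µL PBS. Ask upstairs to prepare washed cells and plate the dose. Mocks get PBS. Return food at a fixed time, since feeding affects your earliest samples.

5. Euthanize one mouse at a time, alternating groups. Squeeze cecal contents into preweighed tubes, snap-freeze within a few minutes and store at −80 °C. Inflamed ceca hold little, so take your 20 to 50 mg first, and include collection blanks.

6. Save contents for plating and lipocalin-2 ELISA, and fix tissue for H&E, so you can stage each mouse by its actual inflammation.

Rehearse the dissection on a surplus carcass, and agree on an inactivation method with biosafety beforehand, because frozen samples still contain live Salmonella.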